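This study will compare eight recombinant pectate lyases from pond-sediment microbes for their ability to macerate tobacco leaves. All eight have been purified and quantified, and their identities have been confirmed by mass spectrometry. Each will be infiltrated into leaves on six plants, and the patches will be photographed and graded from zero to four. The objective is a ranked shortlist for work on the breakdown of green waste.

The primary comparison will use each enzyme's optimal pH, because a single buffer would penalize candidates it suits poorly.

Optima will be determined beforehand in overlapping 50 mM acetate, MES, Tris and glycine buffers spanning pH 3.8 to 10, with 0.2% polygalacturonate and 0.1 mM calcium chloride. Blank-subtracted slopes at 235 nm will define the curves. Proteins will be dialyzed without phosphate at the stable pH nearest their peak, centrifuged, reassayed and applied at 0.4 mg/mL with identical calcium.

The outcome will be the softening grade minus that of an adjacent patch receiving the enzyme's final dialysate, assessed at five hours and daily through day seven. Dry necrosis will be tabulated separately, and inactivated proteins will test dependence on catalysis. Buffer injury will prompt milder conditions, saturation will prompt dilution, and weak responses will prompt another activity assay.

As prior support is slight, a secondary comparison in one buffer will estimate how much buffer choice matters. Every rank will carry its pH, and shortlisted enzymes will be retested on green waste at process pH.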